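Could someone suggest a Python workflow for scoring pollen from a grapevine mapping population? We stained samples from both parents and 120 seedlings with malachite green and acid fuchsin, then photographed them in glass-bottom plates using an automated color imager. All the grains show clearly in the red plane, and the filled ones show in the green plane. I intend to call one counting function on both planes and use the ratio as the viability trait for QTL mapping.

One function is fine, but pass it a different minimum area for each plane. Viable pollen of some genotypes carries small, balloon-like blobs that take up fuchsin and are probably leaked cytoplasm. They appear only in green, and a minimum suited to aborted grains can let them in. At one counted blob per ten viable grains, a true 80% would become 88%. That error repeats across wells, so you could end up partly mapping blob formation.

1. Look through raw images of each genotype for blobs next to viable grains.
2. Threshold the red and green planes independently. Dilate, fill holes, erode, and separate touching objects with a watershed.
3. Label aborted grains, viable grains, and blobs by hand across genotypes, and measure their areas.
4. Put the red minimum under the smallest aborted grains. Put the green minimum just under the viable grains of your smallest-grained genotype. This is the decisive step, and aborted grains still enter the total through red.
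5. Leave the upper area and shape limits loose. Grapevine settings that have worked are 60–800 pixels² for red, 100–800 pixels² for green, and circularity of 0.40–1.00, but your imager needs its own areas.
6. Collect about 1,000 grains per sample, at roughly 30–280 per image. Sum the counts and compute 100 × green / red.
7. Draw the detections over the originals. Each green object should be a whole grain also detected in red.
8. Repeat with the low minimum in green and examine the objects that differ. The filter's own benefit has not been measured separately, so this shows what it does in your material.
9. Check against manual percentages within genotypes, because a good pooled correlation can conceal a few biased seedlings.

If blobs and viable grains overlap in area, score by hand or test requiring a matching red object. Do not call grains viable from size alone, which predicts viability poorly across genotypes. Also remember that staining does not establish that pollen will germinate.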